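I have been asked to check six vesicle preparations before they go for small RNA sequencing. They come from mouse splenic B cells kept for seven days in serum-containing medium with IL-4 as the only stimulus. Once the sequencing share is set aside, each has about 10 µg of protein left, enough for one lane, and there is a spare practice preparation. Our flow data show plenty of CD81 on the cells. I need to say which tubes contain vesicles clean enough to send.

My first thought is CD81, but surface staining doesn't tell me what a vesicle blot will detect. That depends on the stimulus. After seven days in IL-4 alone, CD9 is reliably detected, while CD81 and CD63 are not. CD81 becomes strong with lipopolysaccharide (LPS), and CD63 with LPS plus IL-4. These cells had no LPS, so a CD81 blot could make me discard six usable tubes. I will use CD9.

The evidence is limited and qualitative, so I'll try the antibody on the spare preparation first. Then I'll load 10 µg per lane in non-reducing SDS buffer, beside cell lysate and identically processed cell-free medium, since serum can contribute CD9. After checking loading with Ponceau, I'll cut near 50 kDa and probe below for CD9 (22–27 kDa) and above for the debris marker calnexin (about 90 kDa).

A tube passes with clear CD9 above the medium control and no calnexin, provided the lysate shows calnexin. If CD9 is blank, I'll check a known positive before rejecting anything. Passing won't guarantee good libraries.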